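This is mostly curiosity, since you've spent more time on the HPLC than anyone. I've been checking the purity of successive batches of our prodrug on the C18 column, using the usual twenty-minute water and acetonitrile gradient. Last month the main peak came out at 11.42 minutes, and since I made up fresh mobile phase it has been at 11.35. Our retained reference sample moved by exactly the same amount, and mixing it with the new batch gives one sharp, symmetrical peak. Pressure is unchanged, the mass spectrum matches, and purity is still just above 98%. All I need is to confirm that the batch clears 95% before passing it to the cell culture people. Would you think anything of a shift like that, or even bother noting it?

No, that shift wouldn't concern me, and at just above 98% your batch clears the 95% requirement, so pass it on.

The difference is 0.07 minutes, which is about four seconds or 0.6%, and is ordinary after making fresh mobile phase. Tiny differences in solvent composition, any acid additive or column temperature can move a peak that far. You've also already done the checks that matter:

1. The retained reference moved by the same amount, which places the change in the running conditions.
2. The mixed injection gave one sharp, symmetrical peak and the mass spectrum matches, which together support it being the same compound.
3. The pressure is steady and the peak shape is good, so there is no sign of column trouble.

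I'd give it one line in the notebook, mainly to save the next person wondering when they overlay the traces. Something like this would do: "Retention time 11.35 min with fresh mobile phase, previously 11.42; reference shifted equally, co-injection gave a single peak, MS matches, purity above 98%."

For future batches, keep running the reference in the same session and compare against that, since the absolute time will wander a little with each new bottle. This one needs no further injections before it goes to the cell culture people.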